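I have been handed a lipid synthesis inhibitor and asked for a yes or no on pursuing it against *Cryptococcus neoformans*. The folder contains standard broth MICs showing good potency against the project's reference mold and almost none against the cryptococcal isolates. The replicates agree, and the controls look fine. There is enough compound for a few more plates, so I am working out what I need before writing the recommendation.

What were these cells breathing? Standard plates mean air, at around 0.04% CO2, but I care about tissue, at around 5%. Cryptococcus can become more vulnerable to this sort of compound at the higher level, possibly through membrane remodeling. All those tidy replicates share one atmosphere, so for now my answer has to be "unknown."

The essential job is a side-by-side run in air and 5% CO2. I will lay out duplicate plates with doubling concentrations, 0.125 to 64 µg/mL if the compound stays dissolved, in RPMI 1640 buffered to pH 7 with 165 mM MOPS. I don't want serum or Tween 80 feeding the cells fatty acids. Fluconazole rows will give me a known CO2-responsive drug for comparison.

One suspension per isolate will serve both plates, at a final 1,000 cells/mL in 200 µL wells under breathable seals. Both get 72 hours at 35°C. I must book a CO2 incubator that I can turn down from 37°C, or I will be changing two things at once.

Before scoring, I will check the pH and the untreated wells, since an isolate that merely struggles in CO2 could fool me. Then I will read complete inhibition by eye against each atmosphere's own control and calculate shift = MIC(air) / MIC(CO2). I will believe fourfold or more if it repeats. If the air plate never clears, I can only state a minimum shift.

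If desaturation is the suspected target, I will also cross the compound with oleic acid in a CO2 checkerboard. Rescue would implicate the pathway without naming an enzyme or ruling out usefulness.

My report will give both MICs with their conditions. CO2 potency near the mold's means yes, and inactivity in both means low priority. With so little precedent, I cannot predict which I will get, and even a yes leaves efficacy in animals untested.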